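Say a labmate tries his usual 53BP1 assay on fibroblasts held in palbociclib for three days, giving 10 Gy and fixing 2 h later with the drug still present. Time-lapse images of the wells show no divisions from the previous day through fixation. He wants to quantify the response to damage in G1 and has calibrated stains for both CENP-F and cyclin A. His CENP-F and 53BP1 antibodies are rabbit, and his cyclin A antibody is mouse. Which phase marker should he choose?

Either marker would identify the right cells. Both report phase only at fixation, which matters in cycling fibroblasts because irradiated parents can divide and pass foci to G1 daughters. There, he would need a parallel culture with mitosis blocked. His movies verify that these wells are not dividing, so a calibrated marker is sufficient and nocodazole is unnecessary.

The choice comes down to staining, since ordinary secondary antibodies cannot distinguish two rabbit primaries. He should use mouse cyclin A and count 53BP1 foci in the negative nuclei against unirradiated controls.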